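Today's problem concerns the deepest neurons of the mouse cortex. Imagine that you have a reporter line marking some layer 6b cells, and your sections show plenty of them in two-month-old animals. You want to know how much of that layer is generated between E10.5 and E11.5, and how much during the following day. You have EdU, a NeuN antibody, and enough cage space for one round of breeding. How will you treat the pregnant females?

Choose a schedule that the pups will survive, and only then measure how much it labels. You will be tempted to inject every three or four hours so that no S phase slips past. But you need adults, and that frequency can destroy a cohort through stillbirth and abandonment.

Begin with robust mothers, such as ICR females, and bring your reporter in through the father. Assign each day to separate dams, because tolerance appears to change with embryonic stage.

For E10.5 to E11.5, you can give six intraperitoneal injections of 15 mg/kg, four hours apart, provided you budget for losing roughly two pups in five. Do that a day later and you should expect to lose nearly all of them. For E11.5 to E12.5, therefore, give four injections of 15 mg/kg, six hours apart. Counting noon on the plug day as E0.5, that means noon at E11.5, 18:00, midnight, and 06:00.

Next, follow pilot litters through birth and nursing, and record stillbirths and abandonment. Survival on four injections has no firm figure, and these schedules rest on one strain and dose, so pilot any change of strain, stage, or analog too. If losses are heavy, inject less often. Could you just shrink each dose? That is untested, because drug toxicity and handling stress have not been separated.

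Now check your labeling. At birth, compare the density of labeled subplate neurons with a single-injection control, expecting around five times as much. At eight weeks, take the 50 µm band above the white matter and divide the cells positive for both EdU and NeuN by all NeuN-positive cells. Sample several rostrocaudal levels, since one region can mislead you.

Finally, if your two windows add up to nearly 100%, be encouraged, but do not claim saturation. Dividing progenitors pass on their label, so the windows can overlap.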